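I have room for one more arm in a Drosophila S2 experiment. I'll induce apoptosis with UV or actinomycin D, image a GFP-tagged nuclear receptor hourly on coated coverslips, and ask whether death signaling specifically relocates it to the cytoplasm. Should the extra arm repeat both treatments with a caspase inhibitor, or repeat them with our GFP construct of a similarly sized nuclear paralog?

You want to attribute something particular to treatments that disrupt the entire cell. Such treatments may displace many nuclear proteins at once, and preventing death could stop that just as well as it stops a dedicated export pathway.

So even if the inhibitor abolished your shift, you might be announcing specific regulation of a bystander. I don't know that S2 nuclei behave this way, but mammalian receptors give grounds to check. TNF plus Smac mimetic sends out RARγ and not RARα, yet TNF plus cycloheximide and z-VAD sends out both, for reasons not established.

Spend the arm on the paralog, under both treatments, because specificity can change with the stimulus. Match expression and timing, score cells before they break up, and confirm by fractionating the endogenous proteins. Give UV and actinomycin D separate verdicts, claiming selectivity only where your receptor moves and its paralog stays nuclear.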